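Enzymes are fastened to mineral particles so that they can be used repeatedly. A peptide anchor survives ordinary washing, yet a releasing solution can strip off much of the enzyme, even after mild crosslinking. The particles then seem inactivated. An attachment that passes a gentle test may fail the next one.

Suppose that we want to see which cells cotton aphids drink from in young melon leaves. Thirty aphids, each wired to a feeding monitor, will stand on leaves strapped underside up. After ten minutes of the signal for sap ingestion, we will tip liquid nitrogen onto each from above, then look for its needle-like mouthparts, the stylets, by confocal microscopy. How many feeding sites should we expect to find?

Like the enzyme, the aphid has proved its hold only in conditions milder than those to come. The leaf is its particle and the nitrogen its releasing solution, although this liquid acts by force. A direct stream tends to sweep the insect away, stylets included. Expect few marked sites, and many leaves that misleadingly look unpierced.

The enzyme can be crosslinked more firmly, whereas a feeding insect needs shelter. Fix the leaf and wire to a holder that turns as one piece, and rotate it until the aphid hangs below. Confirm that the feeding signal continues, pour onto the face opposite the insect, and cover at once with powdered dry ice. Practical experience puts retention at just a third to a half even this way, so expect ten to fifteen leaves with stylets, before any losses in dissection.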